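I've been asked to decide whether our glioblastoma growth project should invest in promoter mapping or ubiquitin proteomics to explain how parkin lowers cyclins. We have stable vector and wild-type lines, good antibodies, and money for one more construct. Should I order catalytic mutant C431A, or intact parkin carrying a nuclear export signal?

Either way, I'm trusting one modification to leave everything else working. Activities that depend on common machinery tend to go down together, making the targeted one look too important. I remember an influenza polymerase mutation that removes RNA-cap binding and speeds the enzyme's movement, probably partly because it also breaks contact with host polymerase.

Here the unintended casualty would be transcriptional repression. Cyclins would rebound, I'd infer degradation, and we might fund the wrong project.

C431S impairs cyclin mRNA repression, and untested C431A probably would too. I'll order the export signal, on the N terminus. I'll verify nuclear depletion, equalise expression and assay mRNA and protein, using a continued fall in cyclin B protein as evidence of activity. Targets that recover at both levels, as cyclin A should, go to promoter mapping.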